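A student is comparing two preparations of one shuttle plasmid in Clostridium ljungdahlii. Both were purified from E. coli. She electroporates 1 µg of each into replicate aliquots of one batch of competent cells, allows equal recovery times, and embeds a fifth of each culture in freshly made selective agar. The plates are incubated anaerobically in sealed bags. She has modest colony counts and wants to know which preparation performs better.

The right calculation follows from how a colony arises. In an RK2 mating, it begins with a donor held against a recipient on agar. Fresh or bagged plates can then lower the yield, probably because water loosens that contact. Here, purified DNA entered during an electrical pulse, before the cells reached any plate. There is no donor contact for moisture to disturb, so the ordinary transformation efficiency applies.

Let m be the micrograms of DNA added and E the colony-forming transformants obtained per microgram. The recovered culture contains E × m transformants. Plating a fraction f therefore gives an expected count of C = E × m × f, which rearranges to E = C/(m × f). With 1 µg and one fifth plated, E is five times the count.

Growth during recovery can inflate E, but matched recovery times keep the comparison fair. Counting alone contributes a relative uncertainty of about 1/√C. She should calculate E for each electroporation, compare the preparations against the variation among replicates, and keep her plating routine.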